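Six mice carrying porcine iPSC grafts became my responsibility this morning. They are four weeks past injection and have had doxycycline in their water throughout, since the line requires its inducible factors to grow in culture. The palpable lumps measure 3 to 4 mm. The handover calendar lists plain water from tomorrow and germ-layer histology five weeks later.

Those lumps have too little tissue to spare. Even established grafts can remain transgene-dependent, and one week off doxycycline might halve their width, so I am changing the calendar.

Each animal stays on the drug until its tumor is nearly 10 mm, probably around week seven, provided humane limits allow. Then it gets seven days of plain water before harvest, when all three lineages can already be stained in donor cells. Because these timings are provisional, I'll measure daily and collect earlier at half the starting diameter or 5 mm.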